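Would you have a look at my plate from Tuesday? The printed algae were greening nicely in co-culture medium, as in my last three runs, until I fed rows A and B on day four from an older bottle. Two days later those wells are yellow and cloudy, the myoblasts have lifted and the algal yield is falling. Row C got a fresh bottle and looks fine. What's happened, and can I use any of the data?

That sounds like bacterial contamination from the older bottle. Cloudiness with yellow medium points to microbial growth and acid production, which would explain both the lifted myoblasts and the struggling algae. Medium that had merely aged wouldn't turn cloudy.

Check a well under phase contrast at 400x for tiny rods or cocci, or budding cells if it's yeast. To confirm the source, incubate a few millilitres from each bottle without cells at 37 °C for two days. If both stay clear, suspect the pipetting or another reagent used on those rows.

Photograph the plate, take your row C readings now, then disinfect the affected cultures and discard the old bottle. Antibiotic rescue isn't worthwhile. If row C must continue, keep it away from other cultures and inspect it daily. Check anything else fed from that bottle, too.

Measurements from all rows before the day four feed are usable. Exclude everything afterwards from A and B, and record why. Row C is usable if it stays clear and tracks your previous three runs, though you should note that it shared the plate. If rows corresponded to treatments, the later comparison needs repeating. Your method has worked three times, so keep it and feed from single-use aliquots.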